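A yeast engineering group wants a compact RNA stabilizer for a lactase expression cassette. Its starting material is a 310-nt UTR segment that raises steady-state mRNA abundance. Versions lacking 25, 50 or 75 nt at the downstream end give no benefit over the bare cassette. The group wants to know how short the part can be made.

Measured activity requires both a complete core and surroundings that let it function. Failure therefore means either missing core or interference, perhaps from a partly trimmed, dispensable hairpin. Successive cuts can share that interference, so accumulating failures cannot separate the explanations. Removing the whole structure can, because further deletion can eliminate interference but cannot replace missing core.

Hence, predict the fold, cut past the entire structure and then the next, and adopt the shortest reproducibly active version, regardless of longer failures. Recovery is sparsely documented. If none appears, retain the original boundary.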